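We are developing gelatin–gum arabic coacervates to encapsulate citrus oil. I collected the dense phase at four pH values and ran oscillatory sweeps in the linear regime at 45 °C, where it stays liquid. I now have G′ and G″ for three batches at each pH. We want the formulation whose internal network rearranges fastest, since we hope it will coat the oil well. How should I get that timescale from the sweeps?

Fit each sweep with the Burgers model, which contains two Maxwell modes, and compare formulations by the longer relaxation time.

The familiar shortcut inverts the angular frequency where G′ equals G″. However, when the fast mode's viscosity exceeds about a quarter of the slow mode's, that number lies nearer the fast time. In a calculated case with equal viscosities and times of 50 and 500 ms, the curves cross just once and give about 60 ms, which is eightfold too short. If pH changes the balance between modes, the shortcut could select the wrong formulation.

1. Express frequency as ω in rad/s, multiplying hertz by 2π.
2. Fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²] simultaneously, with i = 0 and 1. Both curves share the same nonnegative viscosities ηᵢ and times τᵢ, with τ₀ < τ₁. Use logarithmic residuals and try several initial values.
3. Compare simpler fits by their residuals and an information criterion. If τ₀ cannot be distinguished from zero, fix it there, which leaves η₀ω in G″. Keep just one mode if that is adequate.
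4. Bootstrap over batches for uncertainties. Verify that 1/τ₁ is within your measured range, and extend to lower frequencies if τ₁ is loosely determined.
5. Check that η₀ + η₁ agrees with G″/ω at low frequency and roughly with the viscosity from tracking embedded beads at 45 °C.
6. Report τ₁, τ₀ and η₀/η₁ for each pH. Choose the shortest τ₁, carrying forward any formulation you cannot distinguish from it.

Assigning τ₁ to network rearrangement and τ₀ to conformational motion is an inference from theory. Also repeat a sweep after holding the sample warm, because a material that gels or changes rapidly may lack a single rearrangement time.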